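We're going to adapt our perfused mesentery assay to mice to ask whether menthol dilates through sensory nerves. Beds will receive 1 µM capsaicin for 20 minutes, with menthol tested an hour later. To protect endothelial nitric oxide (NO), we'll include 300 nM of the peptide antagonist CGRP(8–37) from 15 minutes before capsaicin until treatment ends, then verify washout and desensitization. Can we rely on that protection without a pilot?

No, because that protection is established in rats. Capsaicin releases sensory CGRP, which can suppress endothelial NO. Acetylcholine relaxation combines NO, prostanoid and hyperpolarization components, so extra prostanoid can conceal missing NO. Remove the last two and NO remains.

Therefore, perfuse 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl replacing equimolar sodium, and give 100 nM acetylcholine for one minute. Compare protected, capsaicin-treated beds with time-matched vehicle at one hour. If relaxation holds, proceed. If it falls, confirm menthol's neural action without capsaicin.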